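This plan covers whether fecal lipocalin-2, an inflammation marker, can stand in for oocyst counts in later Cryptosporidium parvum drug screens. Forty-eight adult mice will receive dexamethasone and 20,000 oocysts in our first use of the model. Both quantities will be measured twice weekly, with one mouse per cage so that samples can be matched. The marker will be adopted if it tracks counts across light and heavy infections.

One mouse per cage could remove the heavy infections this validation needs. Isolation may leave nearly half the animals without detectable shedding and cut output severalfold or much more, making a useful marker look uninformative. We will therefore house marked mice in fours and obtain matched samples during ten-minute stays in clean beakers. Each animal's mean marker level will be related to log(mean count + 1), retaining nonshedders and including a random cage effect. Because evidence on housing is sparse, a pilot will first confirm that grouped mice span the required range.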